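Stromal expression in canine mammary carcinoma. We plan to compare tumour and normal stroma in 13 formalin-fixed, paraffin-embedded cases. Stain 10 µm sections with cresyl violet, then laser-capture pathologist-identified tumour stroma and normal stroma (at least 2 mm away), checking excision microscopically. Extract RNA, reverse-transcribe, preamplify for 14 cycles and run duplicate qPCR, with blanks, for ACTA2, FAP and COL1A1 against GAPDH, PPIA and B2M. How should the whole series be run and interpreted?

Each dog supplies its own control, so the analysis should be paired. Formalin fragments RNA, which calls for short amplicons and identical handling of both samples from a block.

Tumour stroma borders cancer cells, and a few could be captured with it. To create a false increase, though, they would have to supply a large share of the marker RNA. ACTA2, FAP and COL1A1 are strongly expressed by activated fibroblasts and generally much less by carcinoma cells, so stray epithelium would mainly add reference RNA and slightly reduce the apparent increase. Myoepithelial cells do express ACTA2, but pathologist-guided capture and microscopic checking keep them to a small fraction. Carry-over on that scale would not account for a severalfold rise, so the dissection is adequate as planned.

Process each pair together through extraction, reverse transcription and the 14 preamplification cycles, and run it on the same plate. Require clean blanks and duplicates agreeing within roughly half a cycle. Subtract the mean Cq of the three reference genes from each marker's Cq, then subtract the normal value from the tumour value to obtain ΔΔCq. Test the 13 pairs with a Wilcoxon signed-rank test, allowing for three comparisons, and report fold changes as 2^(−ΔΔCq) with confidence intervals.

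Run all 13 cases this way, and interpret consistent increases as higher expression in the tumour stroma itself, in keeping with cancer-associated fibroblast activation.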